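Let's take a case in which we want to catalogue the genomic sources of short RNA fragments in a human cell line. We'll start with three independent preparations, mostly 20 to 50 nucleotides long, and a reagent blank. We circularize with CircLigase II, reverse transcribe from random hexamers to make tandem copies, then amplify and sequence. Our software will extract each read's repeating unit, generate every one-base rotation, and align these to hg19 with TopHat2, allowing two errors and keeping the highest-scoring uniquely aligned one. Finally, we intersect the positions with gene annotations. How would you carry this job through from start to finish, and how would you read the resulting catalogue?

A tandem read preserves a fragment's circular sequence but loses its starting point. One rotation restores the original order and should align contiguously, while most others contain an artificial junction. The question is how often a wrong rotation matches elsewhere equally well.

Treating both genome strands as six billion random positions, all rotations together give roughly a 10% chance of an accidental exact match at 20 nucleotides, 1% at 22 and 0.01% at 25. Two-error matches are much commoner, but they lose to an exact true match, and consensus across tandem copies removes many sequencing errors. Rotation therefore mainly causes some ties among the shortest fragments. Neighbouring rotations can also match the correct locus when flanking bases coincide, blurring the ends slightly without changing the source.

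Unique alignment also undercounts repeated sources, including many tRNAs and rRNAs, with ribosomal DNA poorly represented in hg19. Those losses can be substantial, so these reads deserve a separate family-level tally, but they don't undermine well-resolved loci.

The job can proceed as planned. Ensure that fragments have the 5′ phosphate and 3′ hydroxyl needed for circularization, repairing ends if other fragments are wanted, and carry the blank through every step. Trim adapters, extract each repeat consensus and align its rotations. Keep one best locus per read, merging ties at the same locus and setting aside ties between different loci. Intersect with hg19 annotations, giving small RNA genes priority over their host introns and using strand only if the library preserves it. Count each read once regardless of its repeat number, and flag sequences prominent in the blank.

Loci recurring across the three preparations and well above the blank form a credible catalogue of uniquely mappable sources. Counts are approximate abundances because ligation and amplification favour some sequences, and exact ends are less certain than gene assignments.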